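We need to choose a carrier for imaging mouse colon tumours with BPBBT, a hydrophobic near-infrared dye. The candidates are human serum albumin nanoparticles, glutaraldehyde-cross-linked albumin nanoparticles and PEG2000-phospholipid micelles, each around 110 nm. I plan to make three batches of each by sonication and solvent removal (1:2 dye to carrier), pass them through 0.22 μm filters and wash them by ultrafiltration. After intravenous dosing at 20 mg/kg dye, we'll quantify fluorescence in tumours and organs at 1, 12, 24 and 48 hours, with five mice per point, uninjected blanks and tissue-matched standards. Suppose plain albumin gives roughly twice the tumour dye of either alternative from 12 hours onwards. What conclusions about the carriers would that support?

I'll follow the dye from the flask. Some will stay on the filter or be lost during washing, probably in different amounts for each carrier. That drops out when the 20 mg/kg dose is based on dye in the finished preparation.

Next it enters blood, where the particles could aggregate or come apart. Gross aggregation seems unlikely for albumin or PEG surfaces, and enough to halve delivery should show up as excess dye in the lungs, liver or spleen. Plain albumin particles may well release smaller albumin-dye complexes, but I'd count that as part of how this carrier delivers. It would change the explanation without undoing the advantage.

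Finally, dye becomes a fluorescence reading. Blanks and tissue-matched standards deal with background and attenuation, but BPBBT's brightness also depends on aggregation and protein binding. To create the whole result, an uncorrected twofold brightness difference would have to persist through two days of tissue processing. I think that less likely than a delivery difference, and I'd make the standards with each formulation and read some tumours after extraction into a common solvent to secure the ratio.

I'd conclude that plain albumin nanoparticles deliver about twice as much BPBBT to these tumours from 12 to 48 hours, and take them forward, choosing the imaging time from tumour-to-normal-colon contrast. Starting size doesn't explain the advantage, and the cross-linked comparison suggests that albumin's unmodified state or freedom to dissociate matters. The result would not establish receptor-mediated uptake or show that the particles arrive intact.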